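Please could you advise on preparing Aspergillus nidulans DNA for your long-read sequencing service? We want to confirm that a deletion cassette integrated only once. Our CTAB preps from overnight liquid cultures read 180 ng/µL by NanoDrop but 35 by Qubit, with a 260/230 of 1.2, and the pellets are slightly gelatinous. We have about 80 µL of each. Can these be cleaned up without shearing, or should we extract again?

I'd clean up one prep and start fresh cultures as a backup. Trust the Qubit, which gives you about 2.8 µg per tube. The gelatinous pellets and low 260/230 suggest polysaccharide, while RNA probably explains much of the inflated NanoDrop reading. Cleanup may lose half, but about 1 µg usually suffices for a ligation library.

1. Check the size on a TapeStation or 0.6% gel. If most is below about 20 kb, extract again.
2. Bring the sample to 200 µL with TE, add RNase A to 100 µg/mL and incubate for 30 minutes at 37 °C.
3. Add NaCl to 1 M, then CTAB to 1%, and hold at 60 °C for 10 minutes. Extract twice with chloroform:isoamyl alcohol (24:1), inverting gently and avoiding the interface. Use wide-bore tips throughout.
4. Precipitate with 0.7 volumes of room-temperature isopropanol and wash twice with 70% ethanol. Dry only briefly, then dissolve overnight in 40 µL of 10 mM Tris, pH 8.
5. Aim for a 260/280 of 1.8 to 2.0, a 260/230 of about 2.0 and a NanoDrop reading within 1.5 times the Qubit. If it falls just short, try a 0.5× SPRI bead cleanup.

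If it stays gelatinous, harvest younger mycelium, at 12 to 16 hours, rinse well, press dry and grind in liquid nitrogen. Use no more than 100 mg per mL of CTAB buffer, since overloading increases carryover. A gravity-flow column such as a Qiagen Genomic-tip is a good alternative.

About 30× coverage, or 1 Gb per strain, should be plenty. You need reads spanning the cassette and both homology arms into the flanking genome, which distinguish a single copy from tandem repeats. Ectopic copies will appear as extra junctions. Keep the DNA at 4 °C, and include your readings, cassette sequence and parent strain details when submitting.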